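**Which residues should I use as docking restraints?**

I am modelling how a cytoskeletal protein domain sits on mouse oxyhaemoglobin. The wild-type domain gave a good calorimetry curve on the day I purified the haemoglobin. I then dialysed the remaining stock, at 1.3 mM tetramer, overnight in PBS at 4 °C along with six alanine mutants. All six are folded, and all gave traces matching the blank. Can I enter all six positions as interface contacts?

Docking now could build your interface around irrelevant residues. Only the mutants met millimolar oxyhaemoglobin kept overnight without reductant, which can eliminate binding even when chilled, probably by oxidising side chains. Support for this is narrow, so test wild type against that stock. Then remeasure everything, wild type included, using new proteins dialysed with fresh 1 mM β-mercaptoethanol. Alternatively, especially if disulphides matter, titrate 600–800 μM domain into 20–40 μM haemoglobin straight after gel-filtering both. Subtract matching blanks, and restrain only positions whose defects persist while wild type binds.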